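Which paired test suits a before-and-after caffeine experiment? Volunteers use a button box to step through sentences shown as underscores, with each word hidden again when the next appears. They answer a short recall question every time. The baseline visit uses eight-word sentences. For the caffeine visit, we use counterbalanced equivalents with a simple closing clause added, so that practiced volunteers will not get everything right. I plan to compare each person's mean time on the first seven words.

No paired test can isolate caffeine in that design, because sentence length changes with treatment. Your button box drives a moving-window display, where a longer sentence can bring times on the opening words down by around a quarter. That can happen even though those words are untouched and the questions become harder to answer. It would look just like a stimulant effect, and practice could add to it.

Use the longer format at both visits, and randomize the order of caffeine and placebo. Counterbalance the item sets, keeping session length, fillers and question types constant. Then fit log(RT) ~ treatment + visit + trial + (1 | participant) + (1 | item), adding supported slopes. With placebo coded −0.5 and caffeine +0.5, the treatment coefficient b corresponds to a change of 100 × (exp(b) − 1) percent.

The length effect has only incidental support from separate groups, so its size across visits is uncertain. You can check it by giving untreated volunteers both formats in random order.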